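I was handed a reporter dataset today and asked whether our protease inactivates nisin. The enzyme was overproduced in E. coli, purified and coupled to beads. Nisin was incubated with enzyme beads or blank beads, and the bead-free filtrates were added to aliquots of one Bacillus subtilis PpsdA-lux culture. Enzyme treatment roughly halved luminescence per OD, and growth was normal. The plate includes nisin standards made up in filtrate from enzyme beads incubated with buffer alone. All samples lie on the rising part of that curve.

An overproduced enzyme and a halved signal make me pause. When a target-consuming enzyme is overproduced inside reporter cells, it can lower their output nonspecifically despite normal growth. To claim target dependence there, I would want a shift in half-maximal dose that drugs with other targets don't show, preferably in a strain accumulating the target. Even that test has a mixed record between labs and needs checking locally.

Here, though, the enzyme acted in a tube and left with the beads. Every well contains the same reporter culture, so there is no altered pathway to explain a difference. The standards also cover anything shed by the beads. Less light means less active nisin.

I'll do the ordinary analysis. I'll subtract the medium blanks, divide luminescence by OD and interpolate each sample on the standard curve. The fraction inactivated is 1 − (active nisin after enzyme beads/active nisin after blank beads). I'll use concentrations in that ratio, since the curve isn't linear, and report the mean and spread across replicate digestions.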